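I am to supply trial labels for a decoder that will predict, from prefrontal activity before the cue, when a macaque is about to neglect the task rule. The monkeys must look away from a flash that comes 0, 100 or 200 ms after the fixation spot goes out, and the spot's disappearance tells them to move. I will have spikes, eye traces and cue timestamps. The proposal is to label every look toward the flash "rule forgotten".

The decoder can only be as good as these labels, so I need to know when each error was launched. In macaque gap tasks, the earliest eye movements are guesses. Around 100 ms after the flash, gaze is pulled toward it and accuracy drops below chance, then quickly recovers. One label for all these errors could give me a decoder that merely predicts early responding.

Labs don't all get the same results, so my cutoff has to come from these animals. I'll subtract flash onset from the onset of each first eye movement, keeping the fastest ones. Movements within 45° of the goal are correct, those within 45° of the flash are errors, and the rest get a separate tally. Then I'll plot correct / (correct + errors) in sliding 40 ms bins for each monkey.

Only errors on the final flat stretch count as lapses. Even those might reflect a late pull from the flash, so I'm dropping the name "rule forgotten". I'll train on lapses versus correct trials from that same stretch, and withhold labels for any monkey whose curve is still rising.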